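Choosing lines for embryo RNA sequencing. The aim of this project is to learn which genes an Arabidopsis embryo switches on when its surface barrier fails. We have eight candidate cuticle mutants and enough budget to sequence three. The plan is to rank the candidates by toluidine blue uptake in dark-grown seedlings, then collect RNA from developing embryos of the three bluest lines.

1. Select lines by staining dissected, fully expanded but immature embryos. At least one cutin-biosynthesis mutant leaks as an etiolated seedling while its embryos stain much like wild type, so seedling rankings could waste your sequencing.
2. Include stage-matched wild type, because normal uptake drops noticeably at mid torpedo and keeps dropping. Add leaky ale1-4 to show that the stain works.
3. Start with one minute in 0.05% toluidine blue and 0.4% Tween-20, then rinse five times. Discard injured embryos, since wounds admit dye.
4. Sequence the lines whose embryos clearly stain more than wild type.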